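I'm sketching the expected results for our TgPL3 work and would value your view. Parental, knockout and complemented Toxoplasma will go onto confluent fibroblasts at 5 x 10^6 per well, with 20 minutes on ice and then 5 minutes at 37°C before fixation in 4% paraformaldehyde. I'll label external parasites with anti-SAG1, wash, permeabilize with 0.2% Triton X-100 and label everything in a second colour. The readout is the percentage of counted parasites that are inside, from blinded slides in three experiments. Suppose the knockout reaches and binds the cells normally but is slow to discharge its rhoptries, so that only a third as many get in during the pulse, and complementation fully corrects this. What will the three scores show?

If these scores proved misleading despite clean staining and full complementation, the likeliest culprit would be the denominator. Only parasites that remain on the coverslip are counted, so a difference in retention caused by the deletion would alter the percentage and would also be rescued by complementation.

Here, however, binding is stipulated to be normal. Attachment depends mainly on surface and microneme proteins and precedes rhoptry discharge, so delayed parasites should mostly remain bound, be fixed and be counted as external. Some might detach, but the loss would have to be extensive to hide the defect. For illustration, if the parent gives 30 inside and 70 outside, the knockout should give 10 and 90. Even losing all 20 stalled parasites would only raise its score from 10% to 12.5%.

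Slow parasites could also catch up before fixation, but the threefold difference already applies to the five-minute pulse, and prompt fixation preserves it.

The parental and complemented scores should therefore be about equal, with the knockout at roughly one third of their value, for example 30%, 10% and 30% for parental, knockout and complemented parasites. The absolute percentages will depend on the preparation.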